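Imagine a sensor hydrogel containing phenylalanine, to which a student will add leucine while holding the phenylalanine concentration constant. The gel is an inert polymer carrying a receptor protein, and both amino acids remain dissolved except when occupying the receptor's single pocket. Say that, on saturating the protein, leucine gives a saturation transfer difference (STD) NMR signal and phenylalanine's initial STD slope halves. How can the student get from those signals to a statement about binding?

Most people would first assume displacement, and here they would be right. That reading becomes unreliable when phenylalanine itself builds the network, which an additive may join. Here both molecules share one protein pocket.

Phenylalanine acquires saturation while bound and carries it into solution. Its initial slope is therefore S = cB/L, where B is bound phenylalanine, L is total phenylalanine and c describes transfer in that complex. With c and L unchanged, S(with leucine)/S(without) = B(with leucine)/B(without) = 0.5. Conclude that leucine displaces about half of the bound phenylalanine.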